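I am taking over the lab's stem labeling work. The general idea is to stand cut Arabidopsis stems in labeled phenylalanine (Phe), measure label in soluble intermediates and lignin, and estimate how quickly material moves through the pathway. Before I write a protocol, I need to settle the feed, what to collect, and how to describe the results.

The choice of tissue matters most. Four-week-old Col-0 stems, cut just above the rosette and given 0.3 mM for six hours, have about twenty to thirty times as much free labeled Phe and p-coumarate per gram in their bottom 2 cm as farther up. If I extracted everything together, I would dilute my best material with weakly labeled tissue. I can act on that even though the route by which label accumulates there is unresolved.

For those two pools, I'll keep these conditions and collect ten basal pieces per sample, rinsed three times. For later intermediates and flux, 1 mM is workable. I can follow labeled lignin through time, scaling the released monomers to total lignin. Most labeled pools will still be climbing at that dose, and the feed probably hastens lignification, so I shouldn't claim an intact plant's steady rate.

A different age, genotype or duration would call for measuring consecutive 2 cm segments before choosing tissue. For now, my protocol will specify six-hour feeds, basal sampling, and rates reported for a fed cut end.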